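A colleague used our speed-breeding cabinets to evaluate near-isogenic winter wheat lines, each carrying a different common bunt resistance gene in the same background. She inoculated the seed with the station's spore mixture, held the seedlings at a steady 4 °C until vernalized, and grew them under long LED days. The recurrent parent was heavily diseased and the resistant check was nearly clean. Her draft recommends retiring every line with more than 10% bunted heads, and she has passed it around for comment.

Bunt incidence reflects the growing environment as well as the gene and the fungus. After extended steady cold and indoor growth, some resistances that hold in the field allow well over 10% diseased heads. A shared genetic background does not remove this effect. Nor do her checks exclude it, since one has little room to rise and very strong resistance can hold in both settings.

The draft should present a rough ranking and change "retire" to "unconfirmed". She should then coat seed of every line with the same mixture at 0.75 g per 100 g and sow it in autumn field soil at 5–10 °C. She needs two seasons, each with at least two randomized blocks, about 140 plants per plot and a susceptible check reaching about 50%. Retirement is justified when 100 × bunted heads / total heads repeatedly exceeds 10 in those plots. Lines failing only in cabinets should be flagged and kept for gene combinations.

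Cold is a likely but unproven cause, and the affected genes may vary. Comparing verdicts line by line will show what her cabinets change.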